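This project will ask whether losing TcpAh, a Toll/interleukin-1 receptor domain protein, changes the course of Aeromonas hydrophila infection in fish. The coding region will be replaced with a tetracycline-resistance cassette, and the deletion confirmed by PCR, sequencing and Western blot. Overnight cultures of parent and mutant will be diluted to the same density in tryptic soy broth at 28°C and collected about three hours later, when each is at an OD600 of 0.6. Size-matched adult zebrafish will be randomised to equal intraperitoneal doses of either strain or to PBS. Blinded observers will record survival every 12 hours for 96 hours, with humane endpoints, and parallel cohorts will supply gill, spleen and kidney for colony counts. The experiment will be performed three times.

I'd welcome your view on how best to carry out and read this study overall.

Your bacteria leave stationary phase, spend three hours growing in fresh broth, and enter the fish in much the same physiological state. The cassette could burden the mutant and mimic attenuation, but both strains go from the same starting density to OD600 0.6 in about the same time. A substantial general defect would show as a clear delay over those several doublings, so this is an unlikely explanation for a large survival difference. Recording the actual times will confirm that.

The cassette could also alter transcription of neighbouring genes, which confirming the deletion would not reveal. That matters mainly if tcpAh shares an operon, and complementation would settle it.

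I would go ahead as designed. Grow both strains without tetracycline for the final culture, keep the wait before injection short and equal, and plate the inocula to confirm viable doses. Take organs at a fixed time before deaths become common, so that you are not comparing selected survivors. Better survival and lower organ counts with the mutant, alongside healthy PBS controls, would indicate that TcpAh contributes to virulence. Better survival with similar counts would suggest an effect on host damage, while no difference would mean no detectable contribution at this dose and route. Attributing any effect to Toll-like receptor interference would need host signalling measurements.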